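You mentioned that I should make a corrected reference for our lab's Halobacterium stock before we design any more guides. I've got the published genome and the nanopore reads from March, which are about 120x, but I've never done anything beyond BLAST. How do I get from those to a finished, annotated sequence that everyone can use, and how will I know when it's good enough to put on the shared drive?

I'd assemble the reads from scratch and use the published genome for comparison, because Halobacterium's mobile insertion sequences and rearranging plasmids are easily missed by patching a reference. Galaxy Europe lets you do most of this in a browser.

1. Find out the flow cell and basecalling model. R10.4.1 with super-accuracy calling is ideal, while R9 data will need Illumina polishing.
2. Filter with Filtlong to about 100x (260 Mb), dropping reads under 1 kb.
3. Assemble with Flye in nano-hq mode. For NRC-1, expect a 2 Mb chromosome and two large plasmids, whose shared repeats may tangle.
4. Polish once with Medaka, using the matching model.
5. Compare with the published genome using dnadiff, then map your reads to the assembly with minimap2 and inspect the differences in IGV.
6. Annotate with NCBI's PGAP, or use Liftoff to keep the familiar locus tags.

It's ready when the replicons are circular, coverage is fairly even within each, reads support the differences, and there is no excess of frameshifted genes. If homopolymer indels persist, polish with about 50x Illumina data. Unresolved plasmids needn't hold up chromosomal guides, but keep them in off-target searches.

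Share versioned FASTA and GenBank files with a README listing the stock, methods and uncertain regions, and recheck your existing guides and PAMs against the new sequence.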